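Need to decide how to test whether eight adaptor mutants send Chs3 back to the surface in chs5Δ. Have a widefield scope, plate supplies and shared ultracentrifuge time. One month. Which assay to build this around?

I'd build it around calcofluor spot assays, with calcofluor staining on the widefield as confirmation. chs5Δ is resistant because Chs3 stays inside, so a mutant that restores surface delivery should bring back both sensitivity and chitin rings. All eight can be tested together in three days, leaving time for repeats.

My controls would be wild type, chs5Δ, chs3Δ and a known bypass strain such as chs5Δ apl2Δ. I'd spot fivefold dilutions of log phase cultures, starting at OD600 0.1, on synthetic complete medium with 0 and 50 µg/mL calcofluor, then photograph after two and three days at 30°C. The medium needs 70 mM potassium phosphate, pH 7.0, or the dye precipitates. YPD at the same dose helps pick out strong rescue, but partial rescue can look fully resistant there, and raising it to 100 µg/mL can inhibit trafficking mutants that have no extra chitin. I'd use two independent isolates of each and include the adaptor single mutants, since general wall defects also cause sensitivity.

For imaging, I'd stain fixed cells with 0.1 mg/mL calcofluor for 10 minutes, wash, and use the DAPI channel at one fixed exposure. Scoring rings blind in at least 100 cells per strain should catch weak rescue that the plates miss, so I'll image all eight regardless of growth.

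Week one goes to finishing strains and checking the medium and dose with the controls, since these conditions suit chs6Δ and may need adjusting for chs5Δ in this background. Week two goes to spots and staining in triplicate. If the doubles don't exist yet, I need to start them today and allow another week. The remaining time goes to the best two or three, checking that the phenotype disappears with CHS3 deleted and that the wild type adaptor gene restores resistance.

Both assays report Chs3 activity, so I'd want Chs3-GFP at the bud neck as direct evidence of location, bearing in mind that endosomes near the neck can mislead on a widefield. If I need to rank partial rescuers, a colorimetric chitin assay is better. Sucrose gradients are too slow for eight strains on shared time, so I'll book one late run for the best hit and controls, in case imaging is ambiguous.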